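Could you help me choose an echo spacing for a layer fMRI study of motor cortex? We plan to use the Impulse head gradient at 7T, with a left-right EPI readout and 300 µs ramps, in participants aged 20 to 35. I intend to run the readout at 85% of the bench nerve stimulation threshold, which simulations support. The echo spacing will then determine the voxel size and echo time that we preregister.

Measure the left-right threshold in the scanner before fixing the echo spacing. On the Impulse it is roughly 40% below the bench figure at your ramp time, despite the simulations, so your readout would stimulate many participants' faces. Test people aged 20 to 35 at your deepest head position, confirmed on localizers. Climb in 20 mT/m steps to first sensation, refine by 2 mT/m, and choose a limit below the median. If the resulting spacing is too long, shift heads 2 cm footward for about 40 mT/m more, sacrificing some lower-brain resolution. Preregister the spacing that this limit allows.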